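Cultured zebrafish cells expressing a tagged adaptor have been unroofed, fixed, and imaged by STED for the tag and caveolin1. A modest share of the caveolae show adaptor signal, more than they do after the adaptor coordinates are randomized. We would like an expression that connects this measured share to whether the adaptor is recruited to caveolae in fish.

Let w be the fraction of caveolae adjoining clathrin. Measured occupancy is then

F = w × F_near + (1 − w) × F_far.

Protein on clathrin rims raises F_near through blur, whereas true recruitment should also raise F_far. Either can give F around 0.2, and either beats randomization, which erases adjacency. Two colors cannot separate the terms.

Therefore, label clathrin in the same sample and score each caveola for adaptor within 75 nm of its center. Compute F_far beyond 100–150 nm from clathrin edges, varying this unvalidated cutoff. Require it to exceed both chance and a clathrin-associated reference, dynamin2.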